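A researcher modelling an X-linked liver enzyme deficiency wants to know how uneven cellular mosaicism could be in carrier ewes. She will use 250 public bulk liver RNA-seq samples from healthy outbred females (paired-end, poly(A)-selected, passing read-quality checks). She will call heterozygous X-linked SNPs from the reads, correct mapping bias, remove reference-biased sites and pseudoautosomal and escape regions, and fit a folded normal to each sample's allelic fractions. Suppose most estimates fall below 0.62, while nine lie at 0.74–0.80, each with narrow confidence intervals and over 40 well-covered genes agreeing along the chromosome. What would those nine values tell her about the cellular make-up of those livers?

If each library represents one ewe, an allelic fraction of 0.77 suggests that roughly three quarters of the expressing cells keep the same X active. Chance among a small number of embryonic precursors can produce this. The question is whether anything else could give the same chromosome-wide signal.

Regulatory variants can unbalance individual genes, but would hardly shift more than 40 by the same amount. Mapping bias and escape from inactivation have been addressed. A local clonal patch could make a tiny biopsy unrepresentative, although an ordinary piece of healthy liver should average over many clones.

The harder difficulty is that heterozygosity is inferred from the RNA itself. Any site showing two alleles qualifies, even when they came from different animals. In an equal pool of two ewes with balanced inactivation, a site heterozygous in one and homozygous in the other reads 0.75. Unequal mixtures can give similar values, including at sites where the animals are opposite homozygotes. Such sites occur all along the X, so many genes can agree, and deep coverage narrows the interval around a misleading estimate. Read-quality checks detect neither pooling nor contamination with other sheep RNA, and both are plausible in nine of 250 public samples. A separate cluster near 0.75 adds to the suspicion, since embryonic sampling should give a gradually thinning tail.

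The autosomes distinguish these explanations. Skewed inactivation leaves their allelic fractions centred on one half, whereas mixed genomes displace them as well. She should run the same calling and fitting on autosomal SNPs in the existing reads, comparing the nine with the other samples, and retain only those whose imbalance is confined to the X.

As they stand, the nine values establish allelic imbalance in those libraries, but do not establish uneven mosaicism in those livers. Mixture is a substantial risk rather than a proven cause, and I am confident that these values should not set her carrier model's upper range before that comparison.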